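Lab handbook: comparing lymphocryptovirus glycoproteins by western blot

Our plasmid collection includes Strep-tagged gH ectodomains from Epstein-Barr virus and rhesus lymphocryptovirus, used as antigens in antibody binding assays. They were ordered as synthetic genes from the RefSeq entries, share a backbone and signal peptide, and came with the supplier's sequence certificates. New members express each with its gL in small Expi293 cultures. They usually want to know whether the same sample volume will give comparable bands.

Replace the RefSeq-derived rhesus gH with the resequenced version before deciding what to load. Expect the old construct to give a far weaker band than Epstein-Barr virus gH. Its reference has three extra bases near codon 614, probably from misassembly, which add a residue and change several neighbours. The protein remains full length, but loses a cysteine, gains a proline and expresses very poorly.

Follow these steps for this pair and any new one.

1. **Find where the record came from.** RefSeq usually copies a single submission, so agreement with that submission proves nothing about accuracy. A supplier's certificate likewise confirms only the order.
2. **Get a separately determined sequence.** Prefer the same strain, so that strain variation does not confuse the comparison. A long-read sequence exists for the rhesus virus. For genes without a second sequence, read source DNA.
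3. **Align both proteins with several relatives and read every difference.** This is the decisive check, because five wrong residues in 700 still score above 99% identity.
4. **Examine mismatch runs beside gaps, missing conserved cysteines and new prolines.** Use the native DNA, where nearby insertions or deletions may shift and restore the frame. Codon optimisation erases those clues.
5. **Rebuild from the version that independent reads and conservation both support.** Extra lysate cannot mend a defective protein.
6. **Test old, corrected and comparison constructs together.** Keep the vector and tag constant and supply the proper gL. Run equal total protein with serial dilutions, and normalise unsaturated bands to total protein, since saturation conceals differences.

If replacing that segment alone restores expression, it explains the shortfall. If sequences agree or replacement fails, check transfection, gL, solubility and biological differences.

This warning rests on one gene, with no established fold change or tested mechanism, so measure your own yields. Most other genes in that genome appear sound, and corrected homologues may still express unequally.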